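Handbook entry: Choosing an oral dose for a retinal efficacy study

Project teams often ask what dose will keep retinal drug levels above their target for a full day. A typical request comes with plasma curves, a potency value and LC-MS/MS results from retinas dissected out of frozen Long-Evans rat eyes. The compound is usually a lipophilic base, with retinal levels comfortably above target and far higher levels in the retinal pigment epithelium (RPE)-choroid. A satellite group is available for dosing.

Most people would scale the dose from the existing retinal values. However, thawed retina carries away pigment and its bound drug. If RPE-choroid is 100 times richer, 1% carryover doubles apparent exposure, so you would underdose. Remeasure first.

1. Draw and freeze aqueous and vitreous immediately after euthanasia, before enucleation, to avoid collapsing the globe.
2. Fix the trimmed eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. This is what lets the retina detach cleanly. Less time leaves it soft, and more makes it brittle.
3. Blot, remove the anterior tissues, lens and residual vitreous, and quarter the cup. Lift off the retina, rejecting heavily pigmented pieces, then peel off the RPE-choroid.
4. Weigh and extract each layer. Confirm separation histologically in spare eyes, because melanin absorbance misses carryover below about 1%.
5. Compare unseparated posterior tissue from fixed and fresh fellow eyes, because few drugs have been validated. Expect little loss in pigmented rats, although this check cannot exclude movement between layers.

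Base the dose on the new retinal values.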